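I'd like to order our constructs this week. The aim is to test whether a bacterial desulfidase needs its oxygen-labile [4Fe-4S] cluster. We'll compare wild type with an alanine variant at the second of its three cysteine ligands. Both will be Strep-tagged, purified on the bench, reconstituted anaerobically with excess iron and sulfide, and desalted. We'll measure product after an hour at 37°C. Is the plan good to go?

You are asking one residue change to represent total loss, in a test that gives weak performers every advantage. Under those conditions, leftover function can pass for normal function. Biotin researchers meet this when a badly crippled enzyme, overproduced, still makes enough vitamin for cells to grow, so that its catalytic residue seems unimportant.

Your variant's advantages are a rich supply of cluster ingredients and an hour in which to catch up. If two cysteines can hold a cluster, you might see ample product and decide that the cluster is optional.

I can't say that your desulfidase will do this, since single substitutions do kill many such enzymes. However, a sulfur insertase missing one of three ligands can regain almost full absorbance on reconstitution and show about two-thirds activity, probably because the added iron and sulfur fill its weakened site.

So enlarge the order to include every single, the pairwise doubles and the triple, which becomes your candidate negative control. Record A410/A280 right after purification, keeping air exposure equal, because a single variant's defect may be clear only then. Repeat after reconstitution and desalting. Confirm folding, and compare equal amounts of protein at times when product is still accumulating linearly.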